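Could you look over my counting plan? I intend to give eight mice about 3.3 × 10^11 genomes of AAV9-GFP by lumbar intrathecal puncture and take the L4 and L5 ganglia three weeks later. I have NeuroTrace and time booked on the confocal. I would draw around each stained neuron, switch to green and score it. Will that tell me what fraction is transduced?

It may run low. In mouse ganglia after that treatment, some very bright GFP neurons do not stain with NeuroTrace, so you would never draw around them. Others among the ganglion's neurons are replaced by satellite glial nodules.

Keep your drawing routine, but test it on your brightest ganglia, imaged so that GFP saturation does not conceal nuclei. Look between your outlines for green, NeuroTrace-negative neurons with a visible nucleus. Add their number to both the positive count and the total, and recalculate.

The shift may be slight. If it leaves your conclusion intact, use the original counts. If it matters, try the search in every sample and give both figures, because this unvalidated adjustment finds only green cells and could push the answer too high.

No recount brings back lost neurons, so also stain spare L4 and L5 sections with hematoxylin and eosin. Have them scored blind for mononuclear infiltrates and nodules replacing neurons. Where you find lesions, call your result the percentage of surviving neurons transduced.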